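Living systems often respond less to a continued or repeated treatment than to a new one, even while showing other signs of being treated. Dividing lung cells kept in chromate illustrate this. After weeks of regular dosing their growth is reduced, yet their chromium content can sit well below its first-day value. The explanation is unknown, and poor growth is no guide to how much metal they hold.

Consider the following exercise.

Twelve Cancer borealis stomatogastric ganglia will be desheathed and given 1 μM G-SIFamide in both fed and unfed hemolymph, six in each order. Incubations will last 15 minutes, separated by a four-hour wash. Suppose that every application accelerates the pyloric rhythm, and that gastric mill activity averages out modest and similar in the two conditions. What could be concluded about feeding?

The solution starts from the fact that each average mixes first exposures with repeats, which may be much weaker. Pyloric acceleration, like the cells' poor growth, shows that the treatment is doing something. It cannot vouch for gastric mill activation, the counterpart of chromium content. If second responses are near zero, both averages and their difference are roughly halved. The result would therefore not show that feeding is irrelevant.

In this circuit, one exposure to peptide in hemolymph does nearly abolish later gastric mill activation for hours, while leaving pyloric acceleration in place. Exclude all second applications and compare the first ones, six ganglia against six. Identify the rhythm by inferior cardiac bursts of at least one second, without requiring lateral and dorsal gastric alternation. Discard the first minute, score four 200-second segments, and calculate one rhythmic fraction per ganglion. If the estimate is too imprecise, plan a larger experiment with one exposure per ganglion.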